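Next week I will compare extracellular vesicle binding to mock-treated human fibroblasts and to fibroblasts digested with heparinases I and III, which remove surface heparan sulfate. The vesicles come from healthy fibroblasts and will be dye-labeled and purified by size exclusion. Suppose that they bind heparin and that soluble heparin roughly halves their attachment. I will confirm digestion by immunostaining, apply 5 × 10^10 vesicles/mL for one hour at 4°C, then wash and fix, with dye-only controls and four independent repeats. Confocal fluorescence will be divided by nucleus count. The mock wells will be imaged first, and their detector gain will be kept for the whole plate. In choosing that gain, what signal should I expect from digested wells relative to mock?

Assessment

Since soluble heparin halves attachment, it is tempting to expect digested wells at about half of mock. But heparin acts by coating whatever binds it, adding bulk and negative charge, and that could obstruct attachment to many receptors. We would see the same competition whether or not the fibroblasts' own heparan sulfate holds the vesicles. The half that persists also leaves room for other routes.

So we need to consider what digestion does to the cell surface. It removes possible tethers, but it also thins a hydrated, negatively charged coat that can repel negatively charged vesicles and cover shorter receptors. Fibroblasts are rich in fibronectin, which binds both integrins and heparan sulfate, and vesicles can carry both. Cutting the cells' chains could free those matrix sites for vesicles, whereas soluble heparin would occupy the heparin-binding ones. The two treatments can therefore move binding in opposite directions. At 4°C, internalization is largely stopped, so any role of heparan sulfate in uptake gives us little reason to expect a fall.

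Could brightness change for duller reasons? Dye aggregates can resemble vesicles, but size exclusion and dye-only controls address that. Failed digestion could flatten a difference, but immunostaining will reveal it, and dividing by nuclei handles modest cell loss.

The detector is the remaining concern. If we set mock near 80 percent of full scale, a rise of only a quarter reaches the ceiling. Bright puncta would clip, making a real increase look like little change, and we could not recover it afterward. If we leave room and the signal halves instead, we lose only some precision.

My forecast is that digested wells will be as bright as mock or brighter, though results on removing heparan sulfate differ between labs. I hold that direction with only modest confidence, but am sure we cannot treat mock as the maximum. We should set the brightest mock puncta at about a quarter of full scale, and check a spare digested well for saturation before locking the gain for the plate.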